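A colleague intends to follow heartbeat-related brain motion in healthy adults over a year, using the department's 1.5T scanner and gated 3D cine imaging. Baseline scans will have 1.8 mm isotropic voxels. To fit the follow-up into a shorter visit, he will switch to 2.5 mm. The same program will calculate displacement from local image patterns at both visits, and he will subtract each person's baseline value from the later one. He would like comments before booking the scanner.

Use the same voxel size at both visits. Subtracting a person's baseline does nothing to remove a measurement shift that enters only at follow-up.

The concern comes from human brain imaging at 3T with balanced steady-state free precession cine. On those images, 3D q-aMRI, a phase-based optical flow method, produces visually consistent motion fields between 1.2 and 1.8 mm isotropic. Coarser voxels produce larger displacements, contrary to the natural expectation that they would dilute the motion. The increase survives a common matrix and equal physical smoothing, so using the same program is not sufficient protection. A similar shift in his data would look like pulsation growing over the year.

It isn't established that this behaviour, including the consistent range, carries over to a 1.5T scanner. He should check his own setup before the baseline visits:

1. Recruit one volunteer who is representative of the cohort.

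2. Within one session, acquire two scans at 1.2 mm and two at his intended 1.8 mm, alternating between the sizes.

3. Process all four with a matched matrix and the same smoothing distance in millimetres.

4. Measure displacement in millimetres in the regions he intends to follow.

5. Set the gap between resolutions against the gap between repeats. A clearly larger gap between resolutions indicates that voxel size affects the result on this scanner. In that event, his values should be compared only with others acquired at exactly the same size.

For the main study, he should save one sequence and one processing configuration, reuse both at follow-up, and report change in apparent displacement with the voxel size stated. If a follow-up is accidentally acquired at 2.5 mm, he should repeat it and keep the coarse scan out of the paired analysis.

My recommendation is to book follow-up slots long enough for the full baseline protocol.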